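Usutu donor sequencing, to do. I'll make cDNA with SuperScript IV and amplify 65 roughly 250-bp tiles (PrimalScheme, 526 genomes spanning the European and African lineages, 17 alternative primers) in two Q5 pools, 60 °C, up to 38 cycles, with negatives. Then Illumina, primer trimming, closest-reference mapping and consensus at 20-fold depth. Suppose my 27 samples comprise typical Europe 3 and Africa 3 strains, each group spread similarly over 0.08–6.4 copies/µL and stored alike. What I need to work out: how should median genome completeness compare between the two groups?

Primer mismatch is the thing to consider in any tiled scheme, because a substitution near a primer's 3′ end can drop the same amplicon from every member of a lineage, especially with so little template. To shift the group medians appreciably, though, one lineage would have to carry damaging mismatches at several sites that the primers fail to cover. Each of my 65 tiles contributes only roughly 1.5% of the 11 kb genome. The scheme was designed from 526 genomes spanning both European and African lineages, with 17 alternative primers for variable sites, and my strains are typical ones. I have no reason to expect more than an occasional lineage-specific gap. Mapping to the closest reference also avoids penalising either group for divergence.

Template input will matter far more. At 0.08 copies/µL, a 10 µL aliquot would hold roughly one genome or none, against roughly 60 at the top of the range. The weakest samples should therefore give patchy genomes or fail, since extra cycles cannot recover a missing target, while the strongest should give much more complete ones. Both groups share this spread of concentrations and the same storage, so those losses should fall about equally.

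I expect similar median completeness at 20-fold depth for Europe 3 and Africa 3, allowing for sampling scatter among 27 samples, with completeness rising with viral load in each.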